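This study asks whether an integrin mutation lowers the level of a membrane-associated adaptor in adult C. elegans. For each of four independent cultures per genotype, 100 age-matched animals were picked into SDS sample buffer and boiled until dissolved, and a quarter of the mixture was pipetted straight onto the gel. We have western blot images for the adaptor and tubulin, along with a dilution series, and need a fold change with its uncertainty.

The standard analysis divides the target band by a loading control and compares genotypes. Its flaw appears when detergent-free homogenates are cleared before loading: even a slow spin can remove different shares of a membrane-associated protein from each genotype, so redistribution passes for loss. Such samples call for an uncleared total and a volume-matched pellet.

Here, whole animals were dissolved in SDS and loaded directly. No fraction was discarded, so each lane already represents the total, and we will use the standard analysis without adding a fractionation.

We will subtract local background and use the dilution series to confirm that both signals fall within the linear range. Each adaptor signal will be divided by tubulin from the same lane. We will log-transform these values, estimate the difference between genotypes, and convert it back to a fold change with a 95% confidence interval. Independent cultures will be the replicates, with any repeat blots averaged within a culture.

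A ratio convincingly below one will be reported as reduced adaptor abundance.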